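S0859 is meant to reveal what sodium-bicarbonate transporters contribute to neuronal activity. In culture, however, it can also suppress receptors for the inhibitory transmitter GABA, so the activity that changes need not belong to the transporters.

Ivermectin is meant to reveal what selected neurons contribute to sleep, by opening a silencing channel engineered into them. At high doses, mice without the channel also sleep less. Each inference fails because the probe has another way to move the measurement.

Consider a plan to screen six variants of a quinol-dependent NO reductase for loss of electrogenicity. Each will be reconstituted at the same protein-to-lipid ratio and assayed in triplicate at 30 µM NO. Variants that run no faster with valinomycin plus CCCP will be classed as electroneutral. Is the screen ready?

The classification requires these probes to affect only the gradient. But just as S0859 reaches receptors and ivermectin acts beyond its channel, valinomycin can inhibit the reductase itself. If a variant retains 70% of its activity and uncoupling truly stimulates it 1.4-fold, the observed ratio is 0.7 × 1.4, or about 1. An irrelevant residue could be declared essential for charge transfer.

Before screening, assay wild type and every variant in detergent, where gradients cannot form, with each ionophore, both and solvent. Select a protonophore that inhibits none, beginning with 10 µM CCCP, and use it alone on fresh liposomes. Because 30 µM NO can selectively depress uncoupled rates, record separate coupled and uncoupled traces and compare slopes at an identical concentration near 5–10 µM.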